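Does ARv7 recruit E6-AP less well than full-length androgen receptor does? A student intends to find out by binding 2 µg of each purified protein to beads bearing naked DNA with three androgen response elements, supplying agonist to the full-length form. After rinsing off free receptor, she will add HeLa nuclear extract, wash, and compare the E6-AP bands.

Equal, generous loading assumes that extra receptor never lowers recovery, but for ARv7 it does. Write recovery as E(m) = signal at mass m − signal without receptor. For ARv7 with optimum p, E(4p) < E(p), despite rinsing, whereas full-length recovery holds up to about 2 µg. A fainter ARv7 band at 2 µg therefore need not mean poorer recruitment.

Separate optima are workable, though not proven more accurate than matched masses. Run complete pulldowns at zero, quarter, single and quadruple inputs, centered on 0.25 µg ARv7 and 2 µg full-length receptor, then compare each where it best recovers E6-AP.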